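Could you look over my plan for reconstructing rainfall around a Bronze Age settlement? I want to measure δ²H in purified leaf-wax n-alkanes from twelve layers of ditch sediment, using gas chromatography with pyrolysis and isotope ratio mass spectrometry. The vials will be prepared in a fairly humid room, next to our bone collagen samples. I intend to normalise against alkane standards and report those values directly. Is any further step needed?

Your plan is sufficient. An extra correction matters for materials such as that collagen, where some hydrogen trades places with moisture. Archaeological bone gelatin exchanges about 6% in an evacuated online system at 60°C over two hours, well below the usual 17–25%, though labs vary and each should measure its own fraction.

In n-alkanes, all the hydrogen is bound to carbon and does not exchange with laboratory humidity, so there is no fraction to determine. Bracket the samples with your alkane standards, normalise to the VSMOW scale and report the results.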